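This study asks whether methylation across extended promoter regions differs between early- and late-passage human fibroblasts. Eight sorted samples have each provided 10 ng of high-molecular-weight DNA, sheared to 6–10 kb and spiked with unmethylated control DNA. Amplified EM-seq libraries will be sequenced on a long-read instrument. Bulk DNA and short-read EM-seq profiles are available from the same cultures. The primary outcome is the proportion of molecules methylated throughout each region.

**Rationale.** The precision of this outcome depends on the number of independent long molecules recovered. Conventional denaturation in 20% formamide at 85 °C tends to give less library and more duplicates with such material, probably through heat-induced strand breaks. Neither additional amplification nor deeper sequencing restores a broken template. We therefore specify about 67% formamide at 80 °C, where the added formamide more than offsets the lower temperature.

**Sample processing.** Adapter-ligated DNA will undergo TET2/BGT protection and bead purification, with elution in 6.6 µL. Any larger eluate will be concentrated in full. Each sample will receive 13.4 µL formamide, be incubated at 80 °C for 10 minutes, and be chilled without delay.

Deamination reagents will be added to a final 100 µL with no intervening purification, because APOBEC remains active in 13.4% formamide. The deaminated DNA will be purified, amplified with the uracil-tolerant, long-range polymerase KOD One, and size-selected with 0.82–0.9 volumes of ProNex beads.

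**Verification.** Support for these conditions is limited, and the separate contributions of solvent and temperature are unknown. Bulk DNA will first be divided into 10 ng aliquots and processed under both conditions with identical PCR cycling. We will record yield, then assess duplicate rate and CpG coverage at a common depth. Raw output will not decide the matter, since it can dip while complexity rises. Any change of enzyme formulation or reduction in deamination volume will require repeating this check.

**Quality control and analysis.** We anticipate a read N50 of approximately 5 kb. Because incomplete deamination overstates methylation, each library will be assessed for spike-in conversion and agreement with the short-read profiles. After duplicate removal, we will calculate the outcome from reads spanning each region and compare passages, treating samples as the replicates.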